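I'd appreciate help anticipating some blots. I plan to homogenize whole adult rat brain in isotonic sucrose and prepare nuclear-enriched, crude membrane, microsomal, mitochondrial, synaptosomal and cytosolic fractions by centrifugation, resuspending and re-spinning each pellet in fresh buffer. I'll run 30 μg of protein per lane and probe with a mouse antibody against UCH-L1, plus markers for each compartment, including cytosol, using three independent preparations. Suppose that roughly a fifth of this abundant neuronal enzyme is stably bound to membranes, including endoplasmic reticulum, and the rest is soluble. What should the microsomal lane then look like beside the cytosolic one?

I'll start with the sucrose and the homogenizer. Isotonic sucrose preserves organelles, but it also lets sheared nerve endings reseal around cytosol, and its low ionic strength can favour loose adsorption. Could that supply a false membrane band? Most synaptosomes sediment before the microsomes, and resuspending and re-spinning removes most of the liquid between vesicles. To rival the real signal, soluble contamination would have to make up roughly a tenth or more of the microsomal protein. A few percent seems likelier, and the cytosolic marker would reveal more. Trapping matters much more in the synaptosomal and crude membrane lanes. Washing could also strip weakly attached protein, but the pool here is stably bound.

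Next I think about the reducing sample buffer and the secondary antibody. Residual blood supplies rat IgG, whose light chain runs near 25 kDa, alongside UCH-L1, and anti-mouse secondaries can recognize it. However, IgG should mostly stay in the soluble fraction and be minor beside such an abundant enzyme. A secondary-only strip would settle that.

Then there is the loading. Taking 30 μg from each fraction compares UCH-L1 per unit protein, so the lanes need not show a four-to-one split. As a rough estimate, if cytosol holds 30% of brain protein and 80% of the enzyme, while microsomes hold 10% of the protein and 5–10% of the enzyme, the microsomal band will be about 20–40% as strong. A saturated exposure would make them look more alike.

I therefore expect a clear microsomal band at about 25 kDa, at the same position as the cytosolic band but several times weaker. It should persist through washing, in a lane rich in ER marker with little or no cytosolic marker. To recover the one-fifth figure, I would weight the signals by total protein yield across non-overlapping fractions.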